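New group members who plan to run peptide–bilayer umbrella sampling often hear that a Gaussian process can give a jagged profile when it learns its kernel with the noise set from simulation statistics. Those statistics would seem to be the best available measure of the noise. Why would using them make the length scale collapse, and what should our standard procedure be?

The likely reason is that sampling variances leave out mismatch between model and data, so the kernel shortens to chase residuals. Underestimated or correlated sampling error could also be responsible. Inferring the noise works either way. For one-dimensional nonaarginine–bilayer profiles with a squared exponential kernel, diagonal noise and leave-one-out scoring, it avoids roughly sixfold greater error.

1. Give histogram values one unknown noise level and mean forces another, because they are different quantities.
2. Try broad normal priors on the logarithms of both levels, the length scale and the amplitude. Leave room above sampling error, because inferred noise exceeds it.
3. Marginalize window offsets, since each histogram has an arbitrary zero.
4. Sample the leave-one-out score plus log priors with four No-U-Turn chains, because sampling makes overconfident fits about half as common as optimizing.
5. Require R̂ below 1.01, effective sample sizes above 200 and no persistent divergences, to guard against poor mixing.
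6. Look for multiple length-scale modes or values far below the window spacing, which signal trouble. Once the fit passes, report the profile averaged over draws.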